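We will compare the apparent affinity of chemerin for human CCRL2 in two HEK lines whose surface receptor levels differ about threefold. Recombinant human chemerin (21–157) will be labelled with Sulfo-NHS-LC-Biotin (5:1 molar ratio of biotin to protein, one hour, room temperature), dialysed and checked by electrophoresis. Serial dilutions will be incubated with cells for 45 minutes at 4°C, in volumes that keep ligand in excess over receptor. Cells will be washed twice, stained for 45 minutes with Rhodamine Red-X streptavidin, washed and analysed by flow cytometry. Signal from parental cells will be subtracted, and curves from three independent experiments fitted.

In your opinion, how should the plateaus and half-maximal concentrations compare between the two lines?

With ligand in excess, your plateau reflects receptor number, while the half-maximal concentration reflects the binding interaction, which should be the same in both lines.

Biotinylation could alter lysines involved in binding and shift the affinity away from that of native chemerin. However, a 5:1 input probably attaches only a few biotins, and both lines see the same preparation through the same receptor. Any weakened or inactive fraction therefore shifts both curves equally. That error really does cancel, provided you use one batch for each comparison.

The washes and streptavidin step are less certain to cancel, because denser receptors could favour rebinding or streptavidin bridging and so retain more ligand. Simple dissociation removes the same fraction from both lines, though, and retention would have to differ substantially to obscure a threefold difference. With cold cells and excess streptavidin, I would expect a modest effect at most. Background binding to surface glycosaminoglycans should be similar across these HEK lines and largely removed by your parental subtraction.

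I expect a roughly threefold higher corrected plateau in the higher-expressing line and about the same half-maximal concentration in both, so the normalized curves should overlap. Report that concentration as the apparent affinity of biotinylated chemerin.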